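A retinal physiologist who applies the standard glutamate receptor blockers naturally assumes that signals from rods and cones have stopped. Yet the pathway that reports darkness can keep working, probably because one receptor type is incompletely blocked, and its responses get credited to another light sensor. Whatever survives a blockade may still depend on the thing you meant to block.

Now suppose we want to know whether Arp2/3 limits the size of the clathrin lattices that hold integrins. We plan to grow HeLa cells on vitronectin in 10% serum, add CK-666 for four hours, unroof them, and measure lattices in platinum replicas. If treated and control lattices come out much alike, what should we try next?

You may want to move on to another actin nucleator. But like the physiologist, we have let adding a drug stand for stopping its target, and any activity left over makes that target look dispensable. CK-666 is our blocker, branched actin is our surviving pathway, and the other nucleator would get the undeserved credit.

In the retina you add a further antagonist. Here you change the medium, and that you simply have to know: cells in 2–10% serum keep abundant branched actin despite CK-666. Serum may inactivate the drug or stimulate Arp2/3.

So repeat the experiment after about 18 hours in 0.1% serum, giving 200 µM CK-666 for four hours, still in 0.1%. Compare with equally starved cells given DMSO, because starvation itself enlarges flat lattices. Before measuring any areas, score the fraction of lattices touching branched actin in those same micrographs. Controls should keep their networks, and most treated lattices should have none.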